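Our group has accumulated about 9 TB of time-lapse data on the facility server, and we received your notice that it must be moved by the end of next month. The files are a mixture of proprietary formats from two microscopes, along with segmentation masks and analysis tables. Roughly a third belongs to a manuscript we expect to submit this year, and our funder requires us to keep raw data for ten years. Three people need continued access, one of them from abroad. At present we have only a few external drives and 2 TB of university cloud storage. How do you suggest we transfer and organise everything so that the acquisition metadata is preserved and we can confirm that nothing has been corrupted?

I'd put the master copy on university-managed research storage, with a second copy in an institutional archive or tape service. Ask IT or the library this week for about 12 TB, mentioning the ten-year requirement, as approval is often the slowest step. If it won't be ready in time, buy two 16 TB drives and keep a full copy on each in separate buildings. These are only a stopgap.

Keep the raw files in their original formats, since exporting can lose acquisition metadata. Copy whole acquisition folders without renaming anything inside, because some formats depend on companion files. Organise by project and then dated experiment, with separate raw, masks and analysis folders. Add a README and a spreadsheet recording the sample, microscope, pixel size, frame interval and analysis software. Bio-Formats can export the metadata as OME-XML to store alongside.

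Before moving anything, stop edits and generate SHA-256 checksums on our server, for example with hashdeep. Transfer with Globus if available, or with rsync or Robocopy, all of which can be restarted after interruption. Allow one to two days per copy over wired gigabit, longer with many small files. Try one experiment first, then the manuscript data, then the rest.

At each destination, verify against the checksum list and compare file counts. Open a few files from each microscope to check their timestamps and calibration. Only then make the raw folders read-only, reorganise above the acquisition level, and tell us the originals can go. Keep an updated checksum list with the data and recheck it yearly.

The manuscript's roughly 3 TB won't fit in your cloud allocation, so use that for masks, tables and current working files. Your colleague abroad can reach the raw data by VPN or Globus, and should request any guest account now. At submission, consider depositing the manuscript data in the BioImage Archive, which is free.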